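Can a surface look lower without being lower? One kind of microscope maps height with a hovering pipette, whose hovering distance shrinks over strong electrical charge. A highly charged base therefore reads too low, and a weakly charged film on it seems too thick. Any reading that blends its target with a second property will manufacture differences between samples that are unequal in that property.

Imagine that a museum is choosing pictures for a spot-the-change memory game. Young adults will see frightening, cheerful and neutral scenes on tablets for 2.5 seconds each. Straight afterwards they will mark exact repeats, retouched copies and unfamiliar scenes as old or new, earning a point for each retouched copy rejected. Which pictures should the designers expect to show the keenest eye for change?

The points are the apparent thickness, and noticing a retouch is the real film. The hidden contribution, corresponding to charge, is failure to bring the earlier picture to mind. That alone says the least retrievable pictures will be overrated, without saying which they are. As it happens, neutral scenes tend to win on this kind of scoring, so the museum might choose them and end up rewarding lapses of memory.

A microscopist can model the unwanted gap, but the designers do better to ask players a fuller question, because "new" doesn't reveal whether a change was seen or the original was missed. They should add "similar" for pictures resembling an earlier one. Within each category, they should take the share of retouched copies called similar and subtract the share of unfamiliar scenes called similar. On limited evidence, expect that index to turn the order around, with frightening scenes first and neutral ones last.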